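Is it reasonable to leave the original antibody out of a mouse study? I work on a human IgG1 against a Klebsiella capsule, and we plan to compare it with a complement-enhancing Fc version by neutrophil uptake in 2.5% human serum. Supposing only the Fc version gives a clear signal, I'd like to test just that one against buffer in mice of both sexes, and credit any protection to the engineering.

Keep the original in, or you can't credit the engineering. A wild-type IgG1 can be almost silent in dilute human serum yet promote uptake in mouse serum and protect mice. That is known for a pneumococcal antibody given to female BALB/c mice before infection. With Klebsiella it is only a possibility, but your plate cannot exclude it.

Go on selecting in human serum. Before sizing the study, titrate both antibodies against your challenge strain in human and recipient-mouse serum, starting with 2.5% and one higher concentration and the same human neutrophils. Add no-antibody, irrelevant-IgG and heat-inactivated controls, and compare raw fluorescence. If the gap shrinks, plan for a smaller advantage. If mouse serum supports nothing, check its complement, and don't reject an antibody on that alone.

Examine the sexes separately, since protection in the pneumococcal model can be less reliable in males. However the plate turns out, run four groups: buffer, the Fc version, the original at the same dose, and the original at three times that dose.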